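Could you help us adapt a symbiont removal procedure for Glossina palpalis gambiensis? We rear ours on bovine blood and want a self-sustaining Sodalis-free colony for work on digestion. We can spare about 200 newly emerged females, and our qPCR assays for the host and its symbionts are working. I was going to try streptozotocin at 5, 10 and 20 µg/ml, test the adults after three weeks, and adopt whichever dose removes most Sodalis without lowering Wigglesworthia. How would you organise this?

Move your whole dose range down to around 0.5 µg/ml, and make continued breeding a condition for choosing a dose. In G. morsitans morsitans, 2.5–20 µg/ml leaves Wigglesworthia intact but causes ovarian atrophy, with no larvae after the first cycle. Your three-week test could therefore select a sterilising treatment. Continuous 0.5 µg/ml keeps that fly fecund and gives cleared offspring, but the support is limited to one colony on horse blood, so you need a pilot.

1. Set up untreated controls and, for example, 0.25, 0.5 and 1 µg/ml. Medicate every meal from emergence, at roughly two-day intervals.
2. Mate females on day three or four and carry on treating.
3. Record larvae per surviving female for two cycles or more. If output ceases, examine the ovaries and quantify Wigglesworthia.
4. Hold all pupae by cycle. Screen the emerging offspring for Sodalis by qPCR and microaerophilic culture, and check their other symbionts against controls of the same age.
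5. Adopt the lowest dose combining clean offspring with sustained output, and base cage numbers on its yield. Breed those offspring without drug and retest their progeny.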